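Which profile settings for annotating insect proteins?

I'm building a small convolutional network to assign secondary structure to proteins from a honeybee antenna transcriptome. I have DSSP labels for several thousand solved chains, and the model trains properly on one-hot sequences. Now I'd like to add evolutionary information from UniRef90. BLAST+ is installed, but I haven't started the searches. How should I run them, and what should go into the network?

Most people would start with three PSI-BLAST iterations and pass the final matrix through a sigmoid. That can leave you a point or two short of what the first two matrices give together, and a fourth or fifth iteration tends to widen the gap. The likely reason is that deeper searches collect remote family members whose local structure differs from your protein's.

Use `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`, and let thousands of hits through. Make sure two matrices appear, because without the last-round flag you won't get the one built from the second round's hits. Duplicate the first if the search converges early.

Take the 20 log-odds columns from each file, ignoring the percentages, and put all 40 beside your one-hot vector. Feed them in unchanged. The sigmoid makes strong scores almost identical, although its cost seems slight.

Not every lab finds this advantage, so validate the stack against individual rounds and try both scalings. Repeat over several seeds and bootstrap by chain before believing a small difference. If you later go hunting for remote homologs of your bee proteins, choose those settings separately.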